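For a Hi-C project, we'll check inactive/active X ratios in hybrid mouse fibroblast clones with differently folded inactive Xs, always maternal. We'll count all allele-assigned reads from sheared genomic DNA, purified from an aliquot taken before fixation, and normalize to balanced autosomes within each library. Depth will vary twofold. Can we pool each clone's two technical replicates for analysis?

Unequal depth is the obvious concern, but within-library ratios make it a matter of precision only.

Comparing amounts across different shapes does give me pause, because shape can leak into a score. Head size does so in template-scaled dopamine scans, where small heads read high. In Hi-C, contacts within chromosomes inflate the inactive X, probably because folding affects their recovery.

That requires a library made by capturing contacts. Your counts come from purified DNA that never underwent fixation or proximity ligation, so there are no captured contacts to overcount. Go ahead and pool the technical replicates, use all the allele-assigned reads, and divide each clone's maternal/paternal X ratio by its autosomal ratio as planned.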